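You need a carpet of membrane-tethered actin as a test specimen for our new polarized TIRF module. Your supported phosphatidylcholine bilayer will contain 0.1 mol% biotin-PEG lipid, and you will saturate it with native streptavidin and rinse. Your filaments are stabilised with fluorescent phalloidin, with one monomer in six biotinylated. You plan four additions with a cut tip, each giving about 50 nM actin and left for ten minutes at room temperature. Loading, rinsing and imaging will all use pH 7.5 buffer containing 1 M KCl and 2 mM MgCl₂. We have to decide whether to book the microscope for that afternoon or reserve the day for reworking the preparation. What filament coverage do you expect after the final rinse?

At 0.1 mol%, the upper leaflet carries roughly 1,400 biotins per square micron, enough for several hundred streptavidins spaced about 40 nm apart. A filament with one monomer in six labelled offers about 60 biotins per micron. Since the anchors can also diffuse, a filament that touches down should quickly gain many attachments.

The conspicuous departure from an ordinary actin preparation is the 1 M KCl, some twenty times the usual concentration. That would worry me if the filaments were held by charged lipids or an electrostatic protein contact. Here they are held by biotin buried in the streptavidin pocket, which tolerates molar salt. The zwitterionic bilayer should stay intact, and screening should, if anything, ease the approach of negatively charged actin to the underlying glass.

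Could the filaments themselves fall apart? Bare actin at 50 nM would be below its critical concentration, but phalloidin strongly suppresses subunit loss, and I expect that protection to persist in KCl. Loading and rinsing use the same buffer, so the rinse adds shear without an osmotic shock, and multiply anchored filaments should withstand gentle flow. Free streptavidin could bundle them or cap their biotins, but it is washed out beforehand.

That leaves delivery. At 370 subunits per micron, 50 nM actin amounts to about 0.08 microns of filament per cubic micron. In ten minutes, diffusion should bring down filaments from the nearest 10 to 20 microns, giving around one micron of filament per square micron with each addition. Four rounds should therefore supply a few times that, with diminishing returns as anchors are taken up.

I expect a dense, overlapping carpet after the final rinse, roughly 2 to 5 microns of filament per square micron. That physically occupies only a few percent of the membrane, but should look nearly continuous in TIRF, with mostly submicron gaps. I am fairly confident of the carpet, though the density could be off by twofold or more. I would book the microscope and keep the preparation as written, taking care that no air crosses the bilayer during exchanges.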